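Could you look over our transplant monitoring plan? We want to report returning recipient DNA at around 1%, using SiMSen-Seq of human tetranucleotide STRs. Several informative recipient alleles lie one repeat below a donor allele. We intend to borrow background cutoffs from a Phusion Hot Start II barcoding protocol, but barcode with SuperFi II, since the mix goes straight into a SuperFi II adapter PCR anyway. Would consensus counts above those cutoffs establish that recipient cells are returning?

No, because pure donor DNA could exceed them. Those recipient alleles sit where the donor's n−1 stutter falls, and in this workflow SuperFi II in its buffer produces about twice the stutter of Phusion in its own. Their shared proofreading and DNA-binding domain don't make them interchangeable. Consensus cuts stutter roughly threefold but leaves the twofold gap on average. Doubling a consensus background of 1–2% adds at least as much signal as you hope to detect.

I would proceed this way:

1. Keep the whole Phusion barcoding package, including buffer, additives and cycling, and use SuperFi II for the adapter PCR.
2. Run replicates of donor-only DNA at 1 ng, and set each locus's cutoff from your own consensus stutter.
3. Check that prepared 1% mixtures clear those cutoffs.
4. Before any later substitution, barcode the same DNA with both systems, keeping the adapter mix fixed, and compare stutter and the share of reads assigned to STRs.

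Report recipient DNA only against a background measured with the chemistry used for the patient's sample.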